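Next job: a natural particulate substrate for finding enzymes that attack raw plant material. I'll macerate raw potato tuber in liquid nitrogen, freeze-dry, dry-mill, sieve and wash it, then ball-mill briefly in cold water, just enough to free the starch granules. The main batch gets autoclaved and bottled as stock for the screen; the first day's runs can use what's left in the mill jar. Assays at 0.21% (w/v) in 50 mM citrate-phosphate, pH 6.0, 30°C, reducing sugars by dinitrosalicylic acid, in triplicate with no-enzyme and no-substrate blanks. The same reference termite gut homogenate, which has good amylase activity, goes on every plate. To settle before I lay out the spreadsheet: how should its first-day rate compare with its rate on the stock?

Milling followed by autoclaving suits fibrous materials such as straw or bagasse, because their cellulose and lignin remain largely insoluble and structurally intact at 121°C. The method relies on sterilization leaving the substrate much as it was. Potato tuber lacks that property, since most of its dry matter is starch, which gelatinizes in water at roughly 60 to 70°C.

The material in the mill jar will contain mostly native granules. Raw potato granules are large, smooth and semicrystalline, and they are notably resistant to amylase. Milling damages some, giving a small, readily digested fraction, but a brief cold treatment intended only to free them should leave most intact. In the autoclave, the granules will swell, lose their crystallinity and leak amylose, exposing their chains to the enzyme. Retrogradation during storage will restore some resistance, but is very unlikely to return the starch to its raw state.

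The blanks cannot correct for this difference. Gelatinization creates few new reducing ends, so both no-enzyme blanks could look similar while the substrates differ greatly in digestibility.

The reference homogenate should therefore be much slower on the first day than on the stock, by several-fold at least and plausibly tenfold or more as a rough estimate. The two should be recorded as different substrates, and normalizing to the reference will not reconcile them, because enzymes differ in their ability to attack granules. Since the screen seeks activity on raw material, the stock should be left unheated, stored dry and suspended fresh, with a preservative such as azide if needed. Otherwise, it will mainly select for digestion of cooked starch.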